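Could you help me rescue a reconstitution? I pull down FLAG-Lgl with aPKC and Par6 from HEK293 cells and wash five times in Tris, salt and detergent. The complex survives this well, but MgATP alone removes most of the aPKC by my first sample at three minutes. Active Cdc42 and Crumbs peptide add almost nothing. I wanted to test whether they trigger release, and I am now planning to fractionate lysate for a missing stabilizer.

Adding ATP straight to washed beads is standard, but it can bypass the step you want to test. Stalled aPKC probably holds ADP, and washing can remove it, leaving no slow exchange for regulators to accelerate. Put ADP back before fractionating anything.

1. Move the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Incubate half with 10 µM ADP, long enough that further loading no longer reduces ATP-only release. Leave half unloaded, and do not wash again.
3. Give each half buffer, 100 µM ATP, regulators, or ATP plus regulators. Use 1.4 µM active Cdc42, 100 µM GTPγS and 100 µM Crumbs peptide, also testing each regulator singly. Keep ADP:ATP fixed among loaded ATP reactions.
4. Sample for 15 minutes at 16 °C, normalizing aPKC to Lgl and time zero.

Expect loaded complexes to largely resist ATP until regulators are present. That only implies faster exchange, so measure ADP dissociation before claiming the mechanism. If loading changes nothing, look for your stabilizer.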